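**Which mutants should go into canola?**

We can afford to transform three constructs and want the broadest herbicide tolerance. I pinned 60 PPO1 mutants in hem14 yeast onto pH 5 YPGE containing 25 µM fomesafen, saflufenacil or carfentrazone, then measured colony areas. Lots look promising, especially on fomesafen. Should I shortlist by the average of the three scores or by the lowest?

Either ranking could spend your budget on vigorous growers with fully sensitive enzymes. Look at unmutated PPO1 on those plates. If its colonies are large too, your scores say little about tolerance.

That is likely here. Stopping yeast can take a few hundred times the concentration that halves enzyme activity, and pH 5 is a poor bargain when saflufenacil prefers stronger acidity and carfentrazone prefers near-neutral medium.

Before shortlisting, pin the unmutated strain on twofold dose ladders at pH 3 and pH 6. I'd bet on roughly 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone, but those aren't proven optima, and your promoter could move them. Rescreen wherever that strain is almost wiped out, with about four biological replicates. Divide each area by the same mutant's area on herbicide-free medium with identical pH and DMSO. Then favor mutants that hold up under both herbicides.

Drop the fomesafen column unless you can suppress the reference strain, since this compound can kill plants without touching yeast. Check your finalists against it biochemically, and measure actual tolerance levels in canola.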